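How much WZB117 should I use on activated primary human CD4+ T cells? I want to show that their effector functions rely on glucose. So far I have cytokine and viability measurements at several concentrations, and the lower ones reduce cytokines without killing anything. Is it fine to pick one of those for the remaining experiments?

Survival does not establish selectivity. In these cells, WZB117 can lower respiration from 1 µM yet needs around 100 µM to halt glycolysis. Findings differ among labs, so check yours.

Titrate across that range, measuring oxygen consumption in glucose-free, glutamine-containing medium, then acidification after adding glucose. Any respiratory decline before glucose arrives cannot come from blocked import. Use a concentration only if glycolysis falls sharply while respiration and viability match vehicle. Quite possibly none will, in which case you should answer your question by withdrawing glucose and adding it back.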